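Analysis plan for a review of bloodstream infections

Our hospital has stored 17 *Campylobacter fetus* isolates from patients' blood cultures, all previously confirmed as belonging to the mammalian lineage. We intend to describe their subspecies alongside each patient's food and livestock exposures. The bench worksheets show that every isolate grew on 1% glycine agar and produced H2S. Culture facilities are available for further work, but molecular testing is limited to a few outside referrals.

Subspecies will be assigned afresh, with subsp. *fetus* reserved for isolates growing above 1.1% glycine. The worksheets cannot decide the matter, because subsp. *venerealis* biovar intermedius also produces H2S and can withstand 1.1%.

McFarland 1 suspensions will go onto duplicate plates at 0, 1.0, 1.1, 1.2, 1.3 and 1.5% (w/v of the complete medium, including blood). After about three microaerobic days at 36–37°C, the endpoint will be the highest level showing clear growth. H2S in cysteine medium and selenite reduction will be tested alongside.

With both reactions positive, an endpoint above 1.1% indicates *fetus*, and one at or below it indicates intermedius. Two negative reactions with an endpoint of 1.1% or less indicate classical *venerealis*. Referrals will be used for suspected *venerealis* of either type and for unresolved profiles.

Because the threshold has had little validation, assignments will remain presumptive. Genotyped strains of all three types must grow on our glycine-free plates, with only *fetus* growing beyond 1.1%, before we interpret patient isolates.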